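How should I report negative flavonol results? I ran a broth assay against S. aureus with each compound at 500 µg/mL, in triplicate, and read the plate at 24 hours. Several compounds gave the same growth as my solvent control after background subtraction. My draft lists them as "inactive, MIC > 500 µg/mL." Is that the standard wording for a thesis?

Write "no inhibition at 500 µg/mL after 24 hours; MIC not determined." You may have overshot, since some flavonols stop growth at their MIC but allow it just one or two doublings higher. Others need large doses or kill without regrowth, so no single concentration suits them all.

Run twofold dilutions from 512 down to 8 µg/mL and inspect each well. Only growth throughout supports "MIC > 512." Otherwise, report the lowest reproducibly growth-free concentration and any growth above it. Published results conflict even for the same flavonol, so check each against your own strain.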